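After a day in the inhibitor CHIR99021, cells can give a fainter blot band for its target, GSK3β. The reason is unknown. Someone using that band as a standard would overestimate phosphorylation, or discard a properly treated batch. The general weakness is a standard that is assumed to hold still and never checked against anything independent.

**Exercise**

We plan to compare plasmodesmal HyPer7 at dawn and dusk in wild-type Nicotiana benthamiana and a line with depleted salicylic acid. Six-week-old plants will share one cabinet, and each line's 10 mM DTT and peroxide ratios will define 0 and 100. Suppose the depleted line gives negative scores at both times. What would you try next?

**Solution**

The zero is measured within the group being judged, so a change in the standard can pose as a change in the sample. The resting ratio matches the phosphorylated band, and the DTT ratio matches total GSK3β. The blot's standard falls and inflates the result, whereas a rising zero deflates it. With a resting ratio of 1 and a maximum of 2.5, a floor of 0.6 gives 21%, but one of 1.3 gives −25%. Unchanged leaves would seem strongly reduced.

Stronger DTT is not the next step, because DTT can oxidise HyPer7 in salicylic-acid-depleted tissue, probably by setting off peroxide production. Infiltrate DTT and mock side by side in both lines at both times, and read at three minutes. Reject any DTT value that isn't below mock, however steady it looks. Replace it with the ratio from plasmodesmata-targeted ascorbate peroxidase, provided that this falls below an enzyme-free control, and don't add DTT on top. If neither works and the maxima match, use wild-type endpoints for both lines and state that you did.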